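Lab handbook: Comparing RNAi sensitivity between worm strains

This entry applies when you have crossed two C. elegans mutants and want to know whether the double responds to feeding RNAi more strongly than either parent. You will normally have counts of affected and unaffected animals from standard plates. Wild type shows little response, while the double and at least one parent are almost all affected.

1. Match RNAi and empty-vector cultures by density, so that volume fractions reflect dose.
2. **Pilot 100%, 85%, 75%, 67% and 50% RNAi culture on the more sensitive parent.** A nearly complete phenotype can almost vanish at two parts RNAi to one part vector, so serial halving may miss the entire transition. Support for this range is limited, so always check it.
3. Keep the strongest mixture giving about 5–20% penetrance. Detecting an increase needs no half-maximal baseline.
4. After an abrupt drop, test intermediate mixtures or try the weaker one, because doubles may still respond there. Dilute past 50% only if penetrance remains high, as it may with clones that fully affect wild type.
5. Score the double and both parents on one plate batch, because small dose differences matter. Readjust if all are near zero or 100%.
6. Include vector-only plates for each genotype and avoid heat, which alone arrests many synMuv B mutants.
7. Confirm with another weak clone to exclude a target-specific effect. Infer separate pathways only from nulls, since partial defects in one pathway can add up.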